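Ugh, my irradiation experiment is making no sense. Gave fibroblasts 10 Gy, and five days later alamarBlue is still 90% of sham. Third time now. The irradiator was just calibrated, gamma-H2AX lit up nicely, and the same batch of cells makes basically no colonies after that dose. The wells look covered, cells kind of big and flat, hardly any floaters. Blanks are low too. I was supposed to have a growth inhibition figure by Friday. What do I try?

Your irradiation almost certainly worked, and the cells have become senescent. After 10 Gy, fibroblasts typically stop dividing but stay alive, growing big and flat. Each enlarged cell can reduce more alamarBlue, so the signal stays high with far fewer cells. Your shams may also have reached confluence or exhausted the dye, narrowing the gap further.

For Friday, I would switch to counting cells:

1. If you still have plates, fix them in 4% formaldehyde for 15 minutes, stain with Hoechst or DAPI at about 1 µg/mL, and count nuclei in several fields per well. A haemocytometer count also works. Avoid crystal violet absorbance, ATP and confluence readouts, which are also inflated by cell size.

2. Compare the counts with your readings. Far fewer irradiated cells means alamarBlue was hiding the effect. Similar counts with packed sham wells means the controls ran out of room, so you need to seed fewer.

3. If you need a new run, seed about 1,000 to 2,000 cells per well in a 96-well plate, let them attach overnight, and give 0, 2, 5 and 10 Gy on separate plates. Fix an extra plate at irradiation as your baseline. Three days should show a clear difference if five won't fit. Plot cell number relative to that baseline.

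4. To confirm arrest, add 10 µM EdU for the last 24 hours. Senescence-associated beta-galactosidase is useful support, but is often clearer at seven to ten days, and confluent shams can stain too.

5. If you keep alamarBlue alongside, read at one and two hours and check a cell dilution series for linearity. Bright pink shams suggest the dye is running out.

If there's no time for any of that, use your colony data with matched photographs of sham and irradiated cells. Clonogenic survival is the standard radiation endpoint, and the alamarBlue result fits beside it as evidence that the cells remain metabolically active.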